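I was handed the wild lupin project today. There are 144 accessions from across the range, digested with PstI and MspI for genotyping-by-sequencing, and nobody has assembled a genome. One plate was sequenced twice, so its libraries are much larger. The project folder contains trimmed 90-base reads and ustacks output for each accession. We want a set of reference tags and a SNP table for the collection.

My biggest decision is how to merge accessions. Habit says cstacks, but it can drop most shared tags without warning, and the resequenced plate could suffer most.

Instead, I'll extract every consensus, name it by accession and locus, and write one FASTQ with uniformly high qualities. That goes back through ustacks with `-m 1`, since a single record now stands for an entire locus. Wild material is variable, so I'll begin at `-M 2 -N 4`. Clusters containing at least 72 distinct accessions stay.

I mustn't align yet. If two alleles survive as separate tags, each attracts its own reads and the SNP disappears. So I'll run all-against-all blastn and retain one tag per group at 98% identity or above. Then come Bowtie 2 and GATK, requiring about eight reads per genotype.

Support for this approach is limited to a few plant datasets and older software. I'll therefore run our cstacks with comparable settings and confirm that I recover nearly all its shared tags. If it already performs well, I should gain little.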